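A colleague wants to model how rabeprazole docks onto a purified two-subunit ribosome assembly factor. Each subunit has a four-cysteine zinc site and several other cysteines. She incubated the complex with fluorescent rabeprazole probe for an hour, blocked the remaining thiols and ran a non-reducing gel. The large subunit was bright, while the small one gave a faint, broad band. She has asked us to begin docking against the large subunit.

The docking should wait, because this gel may show only where the probe ended up. The adduct is an exchangeable disulfide, so free cysteines had an hour to release it or carry it to the other subunit. Blocking afterwards cannot reverse that.

She should repeat the labelling with N-ethylmaleimide (NEM) already present. It caps free thiols, while zinc-bound cysteines largely escape and still capture the probe.

Mix 10 µL of complex, at 0.2 mg/mL in pH 7.5 buffer without reductants or chelators, with 10 µL of fresh 40 mM NEM. After 10 minutes at room temperature, add 10 µL of 3 µM fluorescent probe, leaving the NEM in. Add non-reducing sample buffer 2.5 minutes later. A lane with the non-activatable thioether probe should be blank.

Support for this approach is limited and qualitative, and NEM can damage zinc sites. She should therefore compare 0, 1, 10 and 50 mM, keeping the lowest concentration that labels sharply and selectively. If the signal shifts to the small subunit, that becomes our docking candidate.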